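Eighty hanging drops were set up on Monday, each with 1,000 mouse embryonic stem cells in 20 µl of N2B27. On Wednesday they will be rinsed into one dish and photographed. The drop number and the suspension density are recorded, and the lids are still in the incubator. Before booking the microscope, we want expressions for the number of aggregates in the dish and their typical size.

In N2B27, a drop with this many cells typically produces several aggregates of unequal size. Complete coalescence belongs to serum/LIF drops and to round-bottomed wells, so the number per drop must enter our calculation as an unknown.

Let its mean be k. Summing over drops gives 80k aggregates, and recovering a fraction f leaves N = 80kf. Assuming k = 1 could understate N severalfold.

Those 80k aggregates share 80,000 seeded cells, so each starts with at most 1,000/k on average. Volume follows cell number, and diameter follows the cube root of volume. Equal spheres would therefore have k^(-1/3) times the single-aggregate diameter, or 63% if k were four. Real sizes will scatter.

The limited, qualitative evidence supplies no value for k. Obtain it on Wednesday by photographing about ten intact drops. Set magnification, field count and debris cutoff from those images, retaining small aggregates, and report counts per drop with the full size distribution. A pooled count far below 80kf points to loss, fusion or overfiltering, even if it equals 80.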